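Dear student,

A quick glance at a fractionation blot might persuade you that much of the protein MITOL floats freely in cells. Imaging puts it on mitochondria. It seems to come loose during preparation, possibly because an enzyme that pulls proteins from membranes is still working in the homogenate.

Fish breeders face something similar. Semen from Senegalese sole nearly always comes mixed with urine, which probably sets the sperm off too soon. A few undiluted minutes cost motility, so it is best drawn straight into storage solution. In neither case does taking the sample stop it changing, which brings me to your project.

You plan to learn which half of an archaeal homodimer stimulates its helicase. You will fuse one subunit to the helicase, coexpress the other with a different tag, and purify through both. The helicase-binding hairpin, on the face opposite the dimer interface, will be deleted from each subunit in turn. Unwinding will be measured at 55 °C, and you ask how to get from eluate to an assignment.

Your columns, like the breeder's syringe, determine only what you start with. Deleting the fused subunit's hairpin could weaken the whole assembly, wherever the dimer interface lies, and let the wild-type subunit drift away as MITOL does. Pairs of those subunits might then stimulate the helicase, and you would dismiss the very hairpin that matters. I can only suspect this for your protein. Nor can quick handling settle it, since the separation could happen in the hot assay itself.

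Add a double deletion as your baseline. Take only early, stoichiometric fractions from the second column, gel-filter cold and assay promptly. Then check every construct by size exclusion with multiangle light scattering in unwinding buffer at 55 °C, because a stable wild type cannot vouch for its mutants. Let normal unwinding acquit a hairpin only when that mutant stays whole.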